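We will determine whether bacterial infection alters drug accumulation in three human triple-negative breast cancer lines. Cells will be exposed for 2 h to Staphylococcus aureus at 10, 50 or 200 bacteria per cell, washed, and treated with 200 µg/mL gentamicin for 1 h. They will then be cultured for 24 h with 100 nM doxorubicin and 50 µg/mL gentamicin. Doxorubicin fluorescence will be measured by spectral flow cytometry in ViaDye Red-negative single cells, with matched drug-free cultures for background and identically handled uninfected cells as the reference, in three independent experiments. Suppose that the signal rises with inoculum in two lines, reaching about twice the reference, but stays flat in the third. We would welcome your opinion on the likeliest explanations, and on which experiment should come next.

Doxorubicin fluorescence is weak at 100 nM, so increased autofluorescence in infected cells is the first alternative to consider. Drug-free cultures matched for infection account for this. Viability and singlet gating exclude leaky cells and aggregates, and gentamicin exposure is shared with the reference. A reproducible, graded doubling therefore most plausibly reflects more doxorubicin per live cell.

Infection could produce this in several ways. It could reduce efflux through energy stress or altered transporter activity, or expand the acidic compartments that trap this weak base. It could also slow division, leaving larger cells with more DNA and more capacity to hold drug. Because DNA binding quenches doxorubicin, the increase in drug content need not be exactly twofold. The flat line may simply internalise or retain fewer bacteria, although it could also handle the drug differently.

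The most informative next experiment is an uptake and washout time course in all three lines, comparing uninfected cells with the highest well-tolerated inoculum. Record cell size and DNA content in parallel, count intracellular bacteria, and calibrate the 24-hour signal by LC-MS. Slower washout would indicate reduced efflux or greater sequestration, while a difference that disappears after adjustment for size and DNA content would indicate altered growth.

Our leading explanation is that intracellular infection increases drug retention in two lines, with the third less heavily infected, and that time course should come next.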